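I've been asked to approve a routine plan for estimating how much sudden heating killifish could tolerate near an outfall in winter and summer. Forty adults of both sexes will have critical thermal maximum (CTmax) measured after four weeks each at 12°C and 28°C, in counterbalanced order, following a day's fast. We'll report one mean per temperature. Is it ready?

Each mean combines animals with different pasts, and earlier living conditions can follow an organism into a standard test. Diatoms raised with a dash of broth give more colonies after DNA delivery than equal numbers raised without it.

My equivalent of the broth is the warm month and its trial, which leave killifish CTmax about 1°C higher four weeks into the cold. Our winter mean would be about half a degree too generous, overstating the safety margin.

Earlier cold does nothing detectable to warm readings, and counterbalancing only dilutes the error. I'll ask for cold first throughout, with constant-temperature controls. If both orders must stay, I'll allow six to eight weeks after cooling and compare orders at each temperature. Should a gap remain at 12°C, the winter figure will come from cold-first fish alone.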